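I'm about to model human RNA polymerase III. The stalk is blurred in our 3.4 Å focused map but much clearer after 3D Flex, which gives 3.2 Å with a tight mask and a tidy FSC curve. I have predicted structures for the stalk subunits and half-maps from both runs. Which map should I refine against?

Your flexible half-maps come from one shared deformation model, which can give them correlated background noise that tight masking conceals. Plot both runs' unmasked FSC to Nyquist using unfiltered half-maps. A high-frequency plateau or rise found only after 3D Flex suggests overfitting. In that case, use that map just to place the stalk, low-pass filtered to its local resolution, which must be clearly coarser than the anomaly's onset. Then refine the entire polymerase against the focused map with reference restraints. If the unmasked curve stays near zero, the improved map is usable to its local resolution.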